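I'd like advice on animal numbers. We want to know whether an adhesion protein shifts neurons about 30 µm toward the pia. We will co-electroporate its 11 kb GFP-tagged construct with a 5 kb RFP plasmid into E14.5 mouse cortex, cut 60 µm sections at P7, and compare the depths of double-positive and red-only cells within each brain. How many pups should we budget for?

Variation in embryo age would normally dominate this discussion, but your within-brain comparison largely takes care of it.

Consider instead what assigns a cell to each group. Delivery does, and where delivery filters its cargo by size, receiving the bulkier item depends on where the recipient started. The groups then differ before any treatment acts, and replication only makes that difference more convincing.

Here the filter is probably the progenitor zone. Contrary to the dilution argument, larger plasmids are weighted toward later-born neurons that settle superficially, while smaller ones also get into older cells that settle deeper. The gap can be 30–40 µm, so an entirely inert protein could give you the result you hope for.

Settle the design before the numbers. Enlarge the RFP plasmid to 11 kb and confirm comparable supercoiling on an uncut gel, since mismatched mobility staggers cohorts and matched mobility gives co-expression. Red-only cells should then be scarce, so add control littermates receiving an inactive GFP-tagged construct of equal length, and check that their two colours show no offset. This brings back variation between embryos, so estimate it in a pilot and calculate your sample size from that, counting animals as replicates.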